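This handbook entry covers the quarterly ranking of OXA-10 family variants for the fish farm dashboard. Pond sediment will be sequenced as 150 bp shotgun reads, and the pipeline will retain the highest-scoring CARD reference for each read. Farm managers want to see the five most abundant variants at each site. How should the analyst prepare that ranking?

A short read often fits several nearly identical references equally well, so retaining one hit can divide a gene among several names. In CARD v3.1.4, OXA-33 and OXA-140 are shortened copies of OXA-4 and outrank it in samples where assembly recovers OXA-4. Their lead might come from database order or from a ranking rule sensitive to reference length. That example belongs to the OXA-1 family, so use these steps to find out whether OXA-10 needs similar handling.

1. Record the database release and align the leading references against the whole OXA-10 family. Compare lengths too, because a fragment can show perfect identity to a longer entry.
2. List every full-length allele containing each shortened entry. These are possible sources of its reads, as are relatives sharing the same stretches.
3. Search again with all tied hits saved. This exposes ambiguous ranks, although it supplies no allele name.
4. Assemble each sample and compare complete genes with the references, examining coverage and close second matches. Assembly is a serviceable way to name a variant, without any guarantee that it always beats read labels.
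5. Test any name inferred solely from step 2, since the inference could be wrong. Put simulated 150 bp reads from the candidate and from each close relative through the pipeline in separate runs. Require the shortened labels to appear for the candidate and for none of the relatives.
6. After a pass, begin by trying a merge of those labels into the candidate, however low its original rank. Count each read once to avoid inflating it, and log the merged names so that quarters remain comparable.
7. Keep independently supported genes apart. Family membership does not justify merging, as OXA-5 and OXA-129, about 94% identical, can both be abundant and both assemble.
8. Rank only variants backed by a complete gene or reads covering their distinguishing positions, even if fewer than five qualify. Display the remainder as "OXA-10 family", annotated with any candidate that passed step 5.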